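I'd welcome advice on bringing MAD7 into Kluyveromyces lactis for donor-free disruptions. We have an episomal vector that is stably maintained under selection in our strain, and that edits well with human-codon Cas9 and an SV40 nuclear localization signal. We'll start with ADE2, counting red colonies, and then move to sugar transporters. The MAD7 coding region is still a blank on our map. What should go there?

Plasmid loss is the usual fear in a less common yeast, but your vector is already stable in this strain.

The riskier step is filling that blank by analogy with a different enzyme. Success shows that a particular set of parts works together. Exchange the main one, and an innocent-looking extra may become the limit on the whole system.

In your case I would suspect the localization signal, which could make MAD7 seem unsuited to your organism. In Komagataella phaffii, SV40 supports Cas9 well but usually gives next to no editing with MAD7. The signal from that yeast's Set7 protein does far better with human-codon genes, although one optimization may edit a fifth of colonies and another nine in ten. Since the cause is unknown, I can't promise the same order in K. lactis.

Order a small grid, and let it choose the coding sequence and signal jointly. Use two genes that work with Set7 in K. phaffii: a validated human-codon version and the developer's E. coli-optimized one, both copied exactly. End each with either Set7 or SV40, in frame before the stop codon. Give all four the same ADE2 guide, compare transformant yields with empty vector, score 40–70 random colonies each, and sequence several. Carry whichever pair combines good editing with adequate yield forward to the transporters.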